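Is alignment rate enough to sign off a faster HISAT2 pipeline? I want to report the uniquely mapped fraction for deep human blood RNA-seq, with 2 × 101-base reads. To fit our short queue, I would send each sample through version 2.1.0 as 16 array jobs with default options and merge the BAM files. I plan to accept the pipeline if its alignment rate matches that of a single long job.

No. The rates will agree to within 0.1 percentage point even though the quantity you want has changed. Spread over 16 jobs, HISAT2 labels some reads unique that a single job reports at several locations. Unique reads go up by 1–2%, and secondary alignments, meaning a read's additional placements, drop by as much as roughly 10%. This is no evidence of better mapping.

For a useful sign-off, run one representative sample as an array and as a single job, then repeat the single job to see ordinary variation. Match the version, index, options and threads in each process. Compare the unique fraction, secondary alignments and read positions. Accept the array if the gaps are within that variation or immaterial to your report.

If they matter, you can try `--no-temp-splicesite`, which stops HISAT2 reusing junctions from earlier reads, with one trusted junction list for all jobs. That fix has yet to be demonstrated, so redo the comparison and check spliced reads against the default single job. If a meaningful gap persists or you lose junctions you need, use the long queue with default settings.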